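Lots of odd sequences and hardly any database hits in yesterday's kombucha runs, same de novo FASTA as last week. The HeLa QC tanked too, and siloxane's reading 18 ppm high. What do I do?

Recalibrate the mass spectrometer before running anything else. An 18 ppm siloxane error plus a failed HeLa points to mass drift, which would put precursors outside a typical 10 ppm window and produce odd de novo sequences. Leave the FASTA alone.

Afterward, confirm that siloxane is within about 3 ppm of m/z 445.1200 and rerun HeLa. If calibration won't hold, check room temperature and call service. If masses recover but identifications don't, check the spray and column.

Yesterday's data are probably salvageable. Search the HeLa at 50 ppm for precursors and fragments, and see whether hits return near +18 ppm. If so, correct each kombucha run with OpenMS InternalCalibration, including MS2 if shifted, then repeat the sequencing and search at normal tolerances. Reinject any that stay poor.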